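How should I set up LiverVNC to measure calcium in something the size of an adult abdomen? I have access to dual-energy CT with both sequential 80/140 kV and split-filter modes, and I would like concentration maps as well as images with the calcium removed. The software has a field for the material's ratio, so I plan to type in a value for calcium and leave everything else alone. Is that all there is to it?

Switch off the iodine beam-hardening correction, then enter a calcium ratio measured at your subject's size in your chosen scan mode.

The correction treats whatever you type as a head-sized ratio and adjusts it as though it were iodine's. Calcium needs less adjustment. At abdomen size, sequential scans therefore retain calcium in the subtracted image and read about a fifth low, while split-filter values can hit either end of the HU scale.

Scan 50, 100 and 300 mg/ml inserts in a subject-sized phantom and take the slope of low-energy against high-energy HU. Do this for each mode, because size can push their ratios in opposite directions.

The fix is established for 50–300 mg/ml in 20 and 35 cm phantoms on a Definition Edge with VB30. On other equipment, rescan the inserts beside a calcium-free sample of their base material, reading that control in the mixed image. Compare it with the virtual non-calcium values from both setups. Keep your usual settings if they agree within your tolerance, adopt the new ones if only those agree, and use neither if both miss.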